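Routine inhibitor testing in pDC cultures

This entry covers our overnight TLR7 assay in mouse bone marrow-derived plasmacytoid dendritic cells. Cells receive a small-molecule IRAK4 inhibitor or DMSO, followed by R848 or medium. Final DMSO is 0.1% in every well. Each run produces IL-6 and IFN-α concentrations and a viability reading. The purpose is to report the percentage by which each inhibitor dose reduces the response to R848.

The reference treatment here is matched solvent, with no oligonucleotide in any well. That matters because assays using the antagonist IRS661 often include a 15-mer control that can stimulate mouse pDCs and overstate inhibition. Those assays need an equimolar scramble validated for every cytokine, with and without agonist. This assay contains no such reagent, so use the standard DMSO comparison.

1. Check viability at each dose, because cell death also lowers cytokine output.
2. Confirm that R848 raises both cytokines well above background in the DMSO wells, because a small denominator makes percentages unstable.
3. Subtract the unstimulated DMSO value from each stimulated value, so that resting secretion is not counted as part of the response.
4. Calculate percentage inhibition as 100 × [1 − (inhibitor response / DMSO response)]. The solvent is identical in both groups, so the difference reflects the compound.
5. Report each cytokine separately across independent cultures, because the two may differ in sensitivity and replicate wells do not capture variation between cultures.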